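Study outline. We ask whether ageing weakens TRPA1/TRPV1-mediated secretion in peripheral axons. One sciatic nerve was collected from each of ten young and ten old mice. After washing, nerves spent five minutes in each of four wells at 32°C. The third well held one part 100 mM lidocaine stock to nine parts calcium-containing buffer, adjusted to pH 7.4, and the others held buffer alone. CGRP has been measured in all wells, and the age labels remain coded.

The tenfold dilution is the decisive detail, since it puts the nerves in 10 mM lidocaine. Group differences become masked at 30 mM, where intact nerves give a smaller response and a second mechanism, supplied in part by intracellular calcium, releases peptide regardless of the channels. At the dose applied here, nerves without both channels are essentially silent. The standard analysis will therefore proceed, with no correction or additional dose.

The primary outcome will be CGRP in well three minus CGRP in well two, with the mouse as the experimental unit. Once these values are locked, we will decode the ages, compare the groups by a two-sided Mann–Whitney test at the 5% level, and report medians and the estimated shift with its confidence interval.

A lower outcome in old mice will be read as weaker channel-mediated secretion. We will not assign it to a particular channel, because absence of either one removes almost the entire response. Similar outcomes will count against a large effect of age.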